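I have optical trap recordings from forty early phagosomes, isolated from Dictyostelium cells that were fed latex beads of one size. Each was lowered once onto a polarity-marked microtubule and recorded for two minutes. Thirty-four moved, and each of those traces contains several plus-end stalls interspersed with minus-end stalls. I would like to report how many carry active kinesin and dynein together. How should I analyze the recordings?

Score each phagosome as carrying both activities once you have confirmed a clear stall in each direction in its existing trace. Your recordings are sufficient for that.

A single placement becomes misleading when a cargo pulls only one way. The opposing motor may then sit out of reach of the microtubule, and you would have to lift the cargo, let it tumble with the trap off, and test it again. All your moving phagosomes already pulled both ways. Both motor types reached the track, so reorientation could not change the assignment.

Proceed with the ordinary analysis.

1. Check the polarity mark for each recording, and project displacement onto the microtubule axis with plus-ward motion positive.
2. Locate the trap center from stretches when the phagosome is unattached. Multiply displacement by the calibrated stiffness to obtain force.
3. Apply one stall definition throughout, requiring movement away from the center followed by a plateau well above baseline noise. Do not count the snap back to the center as motion driven by the opposing motor.
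4. Tabulate plus-end and minus-end stalls for each phagosome, and give each phagosome one classification, however many stalls it produced.
5. Report both denominators. If the traces pass these checks, 34 of 34 motile phagosomes showed both activities, as did 34 of 40 tested, or 85%. Add binomial confidence intervals, and show separate preparations individually.
6. List the remaining six as immotile during observation. Lack of movement does not establish that they have no motors.

Direction identifies plus-end and minus-end activity, so say that you attribute these to kinesin and dynein on that basis. Limit the conclusion to early phagosomes under your assay conditions. You can write it up without further trapping.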